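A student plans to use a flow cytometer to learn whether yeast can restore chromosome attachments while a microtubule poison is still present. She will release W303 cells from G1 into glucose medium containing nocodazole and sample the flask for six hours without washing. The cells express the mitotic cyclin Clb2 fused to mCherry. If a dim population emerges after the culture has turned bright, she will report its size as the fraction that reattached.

The usual approach is to gate on cyclin loss and call those cells recovered, but that gate reports only the activity of APC/C, the enzyme that triggers Clb2 destruction.

**1. Why can't the dim population stand for reattached cells?**

W303 cells kept in nocodazole, including in glucose, do degrade Clb2 while the checkpoint protein Mad2 remains in foci, the customary mark of unattached chromosomes. Escape from arrest before attachment is complete is the probable explanation, though not a proven one. Such cells would fall inside her gate. Adding total Mad2 fluorescence would not help, because a conventional cytometer cannot show where the protein sits or what it was doing when degradation began.

**2. What should she measure?**

She needs Mad2 localization at the moment each cell starts losing Clb2.

First, she should film synchronized Mad2-GFP Clb2-mCherry cells from G1 through the whole treatment, beside a drug-free culture, taking 11 Mad2 planes 0.3 µm apart.

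Next, she should subtract background from the Clb2 signals, smooth them and locate the start of each lasting decline. Arrested and partly degrading cells get their own counts.

She should then deconvolve the Mad2 stacks, make maximum projections, run a Laplacian-of-Gaussian spot filter and record each cell's peak value per frame.

Finally, she should score Mad2 as localized wherever the onset value exceeds 1.1 times that cell's peak over the first 20 minutes, in G1, and repeat with nearby cutoffs and frames.

**3. How should the movies change her report?**

If untreated cells score positive or small adjustments overturn the answer, she should recalibrate or add a marker for kinetochores, the chromosomes' attachment sites. If foci form and then vanish before onset, Clb2 is a reasonable recovery proxy for her protocol. If they commonly remain only in treated cells, she should label the gate "Clb2 low", classify cells from the movies and track a fluorescently marked chromosome to measure missegregation.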